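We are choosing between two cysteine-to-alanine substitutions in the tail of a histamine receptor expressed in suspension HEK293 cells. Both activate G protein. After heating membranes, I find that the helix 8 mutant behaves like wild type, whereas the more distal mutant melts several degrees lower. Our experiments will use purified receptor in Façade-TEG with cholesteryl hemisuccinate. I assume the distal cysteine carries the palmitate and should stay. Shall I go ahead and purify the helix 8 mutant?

Purify both, alongside wild type, because their order can reverse in detergent. Losing palmitate can be invisible in membranes yet severely destabilizing after purification, while your distal mutant might purify well. How often this happens is unknown.

In matched final buffer, heat all three near 40–42 °C, chill timed aliquots, and choose the mutant retaining the largest fraction of its starting background-subtracted activity.

Membrane melting cannot locate palmitate. Use tandem mass spectrometry without reduction or alkylation, search for an extra 238.23 Da on cysteine, and keep any site you find.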